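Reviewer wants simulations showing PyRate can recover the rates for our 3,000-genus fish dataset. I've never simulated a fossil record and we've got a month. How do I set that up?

Simulate records that resemble your fish data under known rates, then analyse them exactly as you did the real ones. A month is workable with parallel jobs, but PyRate run time will be the constraint, so budget from your original runs.

1. Choose three scenarios. Use your estimated rates to test recovery, constant rates with your uneven preservation to test for false shifts, and a twofold or threefold shift at the time of your key result to test power.
2. Generate true origination and extinction times. The R package paleobuddy handles time-varying rates with bd.sim and fossil sampling with sample.clade. Treat each lineage as a genus, and cap clade size to stop runaway simulations.
3. Sample fossils using your estimated preservation rates, with gamma variation among genera if you fitted it. Drop unsampled lineages and keep datasets with roughly 2,500 to 3,500 observed genera.
4. Replace exact ages with stratigraphic intervals as wide as your real ones, and mark survivors as extant. Check that the singleton fraction and occurrences per genus resemble your data, because an unrealistically good record won't persuade the reviewer.
5. Analyse about 20 datasets per scenario with your original settings. One age randomisation each is enough, since independent datasets tell you more. Check for ESS above 200. If you use Gibbs sampling with gamma variation (-mG), first check that independent chains on one full-size dataset agree on preservation rates, since that combination can look converged when it isn't.
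6. Plot estimated against true rates, and report relative error, coverage of the 95% intervals, and how often true and false shifts are supported.

Spend the first week getting one small, well-sampled, constant-rate dataset through the whole pipeline. This catches reversed time axes and unit errors cheaply. Allow two weeks for the main runs and the last for reruns and writing.

If full-size runs are too slow, use 500 to 1,000 genera with the same sampling per genus, plus three to five full-size datasets. Smaller clades generally give a conservative test of power. Should recovery fail in some intervals, identify them in the paper and soften the claims that depend on them.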